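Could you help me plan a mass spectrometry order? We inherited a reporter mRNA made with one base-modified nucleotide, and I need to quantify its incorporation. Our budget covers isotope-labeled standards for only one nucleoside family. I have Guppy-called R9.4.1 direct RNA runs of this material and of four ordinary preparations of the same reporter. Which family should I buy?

Let individual sites guide the purchase. Summed errors could sell you uridine standards for a cytidine modification, since U is miscalled most often and can show the largest rise in either case.

Take each site's mismatch fraction, mismatches / (matches + mismatches), minus its average across your four ordinary preparations. Drop poorly covered sites and rank the rest. Choose the family whose base is more common in the top twentieth than in either the bottom twentieth or the reporter overall. Evidence for this ranking is limited, so check a digest qualitatively before paying.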